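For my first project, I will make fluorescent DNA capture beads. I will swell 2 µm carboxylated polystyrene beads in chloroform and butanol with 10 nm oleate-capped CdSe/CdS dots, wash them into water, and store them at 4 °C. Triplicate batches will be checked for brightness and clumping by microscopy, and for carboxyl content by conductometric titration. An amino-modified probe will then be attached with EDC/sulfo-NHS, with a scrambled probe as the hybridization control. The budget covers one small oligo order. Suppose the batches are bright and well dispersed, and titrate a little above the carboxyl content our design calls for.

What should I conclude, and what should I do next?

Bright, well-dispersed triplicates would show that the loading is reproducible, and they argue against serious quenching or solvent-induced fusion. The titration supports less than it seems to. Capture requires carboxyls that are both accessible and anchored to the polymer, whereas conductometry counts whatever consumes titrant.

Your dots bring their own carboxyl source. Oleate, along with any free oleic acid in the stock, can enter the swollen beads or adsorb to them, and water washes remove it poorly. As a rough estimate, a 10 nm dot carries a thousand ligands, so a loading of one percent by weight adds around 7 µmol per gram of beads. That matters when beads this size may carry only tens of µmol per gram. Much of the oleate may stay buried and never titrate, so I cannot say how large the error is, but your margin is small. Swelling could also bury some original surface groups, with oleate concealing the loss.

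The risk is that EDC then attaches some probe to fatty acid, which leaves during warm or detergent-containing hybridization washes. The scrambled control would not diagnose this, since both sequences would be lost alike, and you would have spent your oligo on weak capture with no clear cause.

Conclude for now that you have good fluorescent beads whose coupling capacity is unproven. What measurement would count only the groups my reaction can use? Another titration would not, because protons reach sites that an amine cannot. That argues for testing with the coupling chemistry itself. The likely size of the gap cannot be worked out and rests only on a small amount of experimental evidence. The dots tend to collect at the surface, probably blocking carboxyls, and swelling can leave roughly a third of the original capacity even while the titration rises.

Before ordering, activate about 5 mg of each batch with EDC/sulfo-NHS and couple a saturating dose of an amine bearing a pyridyl disulfide. Wash as you will for hybridization, so that loosely held material leaves. Then cleave with TCEP, pellet the beads and read the supernatant at 343 nm. Run beads swollen without dots and a sample without EDC alongside. Treat the result as a ceiling for DNA, and place the order only if the loaded beads meet your design on that measure.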